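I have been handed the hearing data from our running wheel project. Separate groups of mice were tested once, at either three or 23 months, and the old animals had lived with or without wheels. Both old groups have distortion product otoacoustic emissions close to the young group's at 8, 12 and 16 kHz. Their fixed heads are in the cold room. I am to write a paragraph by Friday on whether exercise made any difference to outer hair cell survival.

The question is about cell numbers, but all I have are emissions at low and middle frequencies. That is where they may mislead most, because mice that hear well into old age can lose apical cells first. Amplitudes can stay nearly youthful with about half to three quarters of the outer hair cells gone at the nominally matching place. My old groups could both be intact, both be depleted, or differ widely.

So I need those heads. I will stain cochlear whole mounts with phalloidin and myosin VI, then count inner and outer hair cells separately per 100 micrometers at recorded distances from apex to base, including all three test places. Percent survival is 100 × old density / mean young density, matched for strain and place. Then I can compare runners with nonrunners. If counts are low, I will check the mapping and adjacent fields, but good emissions are no reason to discard them.

The evidence for hidden loss on that scale is narrow, so only counting will tell me about our strain. Friday's paragraph will say that amplitudes were similar at the levels tested and that survival is still unknown.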